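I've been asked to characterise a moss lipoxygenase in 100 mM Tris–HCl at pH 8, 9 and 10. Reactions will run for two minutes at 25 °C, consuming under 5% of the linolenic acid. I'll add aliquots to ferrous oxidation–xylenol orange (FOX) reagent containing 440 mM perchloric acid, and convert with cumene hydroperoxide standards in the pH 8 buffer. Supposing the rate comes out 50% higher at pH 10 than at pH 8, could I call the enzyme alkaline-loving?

The obvious objection is substrate exhaustion, but with under 5% consumed I can let that go.

I'm less comfortable that the thing I'm varying travels into the measurement, while my standards represent only one setting of it. Whenever a sample's surroundings affect the signal per molecule, a borrowed calibration reports that change as more or fewer molecules.

Here the surroundings are the Tris buffers. I would have guessed that so much acid erases their differences, but it doesn't. Cumene hydroperoxide gives roughly twice the FOX signal in Tris at pH 10 as at pH 8, and the reason hasn't been settled. If my product behaves similarly, an apparent ratio of 1.5 means a true ratio near 0.75. I could be announcing a preference for alkali in an enzyme that actually slows down there.

So I could draw no such conclusion until I had calibrated separately at every pH. Simply halving the number won't do, since the evidence for that factor is thin and doesn't cover my product. I'll prepare standards and a blank in all three buffers, from the reaction batches, using linolenic hydroperoxide if I can get it. I'll mix 30 µL with 150 µL of fresh reagent and read at 570 nm after 15 minutes. Then I'll subtract each reaction's no-enzyme control, divide by the slope for its own buffer, and only then compare rates.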